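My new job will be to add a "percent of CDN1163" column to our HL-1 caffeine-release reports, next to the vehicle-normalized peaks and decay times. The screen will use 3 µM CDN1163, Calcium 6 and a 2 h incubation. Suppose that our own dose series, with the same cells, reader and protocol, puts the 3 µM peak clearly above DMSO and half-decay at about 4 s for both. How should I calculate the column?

Before I write the formula, I want to be sure what 100% stands for. Two hours of CDN1163 raises the HL-1 caffeine peak, but increasing doses also drag half-decay out from a few seconds to nearly a minute. At a dose that prolongs the signal, I couldn't present it as a reference for amplitude alone. Nor could I assume that 3 µM was suitable just because it is low.

Here, though, I would have the measurement that decides the matter. At this very dose, under our conditions, the peak is higher and the signal falls as quickly as it does with DMSO. Whatever causes the slowing at other concentrations, it has no bearing on this column.

The ordinary calculation will do. With A as peak minus baseline, I'll use 100 × (A of candidate − A of DMSO) ÷ (A of CDN1163 − A of DMSO), taking both control means from the same plate. The neighboring columns already show whether a candidate prolongs the signal. I'll keep 3 µM as the reference and add the column as requested.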